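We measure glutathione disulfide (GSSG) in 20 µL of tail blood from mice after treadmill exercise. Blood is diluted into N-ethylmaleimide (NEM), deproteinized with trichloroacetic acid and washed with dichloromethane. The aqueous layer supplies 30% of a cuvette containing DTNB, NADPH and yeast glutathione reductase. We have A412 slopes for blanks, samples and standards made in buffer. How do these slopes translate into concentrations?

Nearly a third of this cuvette is water that was shaken with dichloromethane, whereas the standards never touched solvent.

Each GSSG molecule cycles repeatedly, so the slope is v = b + kfC, where b is the blank, k the uninhibited response, f the fraction of activity remaining and C the concentration. Buffer standards have f = 1, so the apparent concentration is (v − b)/k = fC.

After dichloromethane, f is about one half, probably because dissolved solvent inhibits the reductase. Your results would therefore read about twofold low. Chloroform and ethyl acetate reduce f further. Identically processed standards cancel f, but the signal stays halved.

To bring f near 0.95, use 1-octanol, which barely dissolves in water. Shake the acid supernatant with five volumes for two minutes, spin, and discard the upper layer. Each round leaves a fifth of the NEM, so three rounds leave 0.2³, or under 1%. Neutralize without evaporating, then divide blank-corrected slopes by the processed standards' calibration slope and correct for dilution.

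These factors rest on limited evidence, so estimate your own f by comparing processed and plain standards.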